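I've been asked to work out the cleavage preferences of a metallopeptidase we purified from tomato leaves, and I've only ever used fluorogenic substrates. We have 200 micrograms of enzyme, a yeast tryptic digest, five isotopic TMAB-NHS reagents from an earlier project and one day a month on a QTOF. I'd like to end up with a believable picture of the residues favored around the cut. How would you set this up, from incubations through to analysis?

Use the yeast digest as a substrate library and the five tags for an enzyme dilution series. First remove or irreversibly inhibit residual trypsin, desalt, and test the old tags on identical untreated aliquots of digest.

Incubate about 20 micrograms of digest per tube with 0, 2, 20, 200 and 2,000 ng of enzyme for an hour at 30 °C. Use an amine-free buffer such as HEPES or MES at the enzyme's preferred pH, without chelators. Stop with EDTA, label at pH 8 to 9, quench with glycine, pool, treat with hydroxylamine to remove tag esters from tyrosine, and desalt.

Prepare three independent series with rotated tags, plus a comparison with and without 1,10-phenanthroline to expose contaminating nonmetallopeptidases. These fit one QTOF day with 90 minute gradients. Freeze half for next month.

Search with semitryptic specificity, allowing for TMAB's trimethylamine loss, Tyr and His iodination (+125.897 and +251.793 Da) and Cys cyanylation (+24.995 Da). Tag impurities can cause these modifications unevenly between channels, mimicking or hiding cleavage. Exclude every peptide containing Cys, Tyr or His, even unmodified (perhaps half the library), unless your untreated aliquots show equal channels and negligible side products.

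Peptides depleted at low doses are the best substrates, while new products locate the cuts. Check first whether cuts cluster near a terminus, suggesting an exopeptidase. Align ideally 100 or more sites from P4 to P4′ in iceLogo, using your identically filtered library as background and favoring low doses to limit secondary cleavage.

Confirm with a few synthetic substrates and single-residue variants, reporting excluded residues as untested unless these cover them. Tryptic peptides have few internal lysines or arginines, so follow with a GluC library to cover that blind spot.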